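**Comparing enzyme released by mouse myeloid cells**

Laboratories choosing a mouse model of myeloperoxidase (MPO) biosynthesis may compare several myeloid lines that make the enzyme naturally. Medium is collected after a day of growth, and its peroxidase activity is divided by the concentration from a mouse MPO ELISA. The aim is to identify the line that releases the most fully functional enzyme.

Include catalase while the cells are secreting. Otherwise, hydrogen peroxide in the medium irreversibly inactivates a different fraction of each line's MPO, and the ELISA counts the dead enzyme too. Use complete medium in darkness, titrating from about 0.5 µM until specific activity plateaus in every line. Add another 50 nM at collection. Immunocapture the MPO and wash before adding TMB, since catalase competes for the assay's peroxide, then divide activity by separately measured antigen. Evidence for rescue covers few lines, so confirm it in yours against untreated cultures.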